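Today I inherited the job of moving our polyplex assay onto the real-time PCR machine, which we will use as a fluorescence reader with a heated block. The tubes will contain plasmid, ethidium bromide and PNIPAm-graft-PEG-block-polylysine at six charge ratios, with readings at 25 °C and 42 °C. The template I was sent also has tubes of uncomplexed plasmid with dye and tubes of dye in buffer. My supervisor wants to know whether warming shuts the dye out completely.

Before I can say "completely," I need to know what a tube would read if its DNA contributed nothing. Dye in buffer cannot tell me, because this type of copolymer can remove something like 25% of ethidium's fluorescence on its own. A sample could land exactly on the dye reading and still contain plenty of reachable DNA, however well my repeats agreed.

This is how I will set up the run.

1. Above all, I will add six sets of tubes containing polymer and dye without plasmid, one per polymer concentration. They will share the samples' buffer, volume, incubation and heating program.
2. I will export raw fluorescence with automatic baseline subtraction turned off. At both temperatures in the same run, I need dye alone (B), free plasmid with dye (D), the polyplexes (S) and the new blanks (P).
3. I will calculate q = 1 − P/B for each concentration and temperature. The evidence behind 25% is slim, so these tubes decide the size of my correction. If q never differs from zero beyond error, B will do.
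4. I will convert each sample using 100 × (S − P)/(D − B), taking all four values at the same temperature. Free plasmid has no polymer, so its blank stays B.
5. I will look for a plateau across the corrected ratios and run a retardation gel to verify binding.

Using B throughout would understate the signal by 100 × qB/(D − B) points. With D at four times B and a quarter quenched, that is about eight points. I cannot assume that this error stays constant on warming, so it could pass for a temperature effect.

My answer will be an approximate relative dye accessibility, since the blanks cannot capture altered quenching by bound polymer or quenching of intercalated dye. Whether warming makes the particles tighter is a separate question for light scattering.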